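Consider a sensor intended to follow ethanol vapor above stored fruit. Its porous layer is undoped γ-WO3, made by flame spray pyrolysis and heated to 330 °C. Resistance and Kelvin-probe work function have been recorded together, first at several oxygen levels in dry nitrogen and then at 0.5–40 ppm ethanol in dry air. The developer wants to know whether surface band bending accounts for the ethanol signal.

Work function responds to surface dipoles as well as band bending, so it can move without a matching change in resistance. On flame-made, undoped γ-WO3, even dry oxygen steps can produce a non-monotonic relation between the two. Molecular oxygen adsorption is a possible cause, although evidence is limited. The customary oxygen calibration therefore needs testing on each material.

Plot resistance R and work function φ separately against oxygen concentration. Both must rise reversibly, and ln R must be linear in φ. If either condition fails, present the points unfitted, because a forced line would give ethanol an arbitrary dipole contribution.

The ethanol series holds oxygen constant and may still be log-linear. Fit it alone to

ln(R/R_air) = Δφ/(mkT),

where Δφ is the shift from clean air, kT is 52 meV and m is the fitted factor. When the oxygen reference fails, this slope is the better guide to transduction. A value of m near one is consistent with depletion-controlled transport, while one far below suggests that band bending alone is insufficient. Straightness cannot establish constant electron affinity, since a proportional dipole term merely changes the slope.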